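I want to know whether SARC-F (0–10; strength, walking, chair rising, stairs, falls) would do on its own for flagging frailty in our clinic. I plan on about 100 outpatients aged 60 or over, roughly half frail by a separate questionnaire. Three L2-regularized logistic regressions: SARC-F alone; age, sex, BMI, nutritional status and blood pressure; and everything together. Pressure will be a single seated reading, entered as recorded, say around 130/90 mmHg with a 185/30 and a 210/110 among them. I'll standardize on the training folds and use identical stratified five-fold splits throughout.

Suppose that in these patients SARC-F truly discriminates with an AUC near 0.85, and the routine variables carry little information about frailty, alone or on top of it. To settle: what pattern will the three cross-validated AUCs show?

SARC-F carries the signal, so any model containing it should rank patients well. The routine variables mostly give the regression noise to fit, which costs a little when each training fold has only about 80 people.

Could the 185/30 and 210/110 readings distort the comparison? They may lie several standard deviations out, but pressure has little relation to frailty here, and the L2 penalty restrains whatever coefficient they encourage. AUC also depends only on ranks. Each patient appears in about 2% of the frail versus non-frail pairs, so even badly misplacing both would cost roughly 0.04 at most, and probably much less. That cannot close a gap of around 0.3.

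Individual folds of 20 patients will scatter widely, and the overall estimates could move by roughly 0.04 to 0.07 through sampling alone. Expect SARC-F alone at about 0.85, the routine variables near chance at roughly 0.5 to 0.6, and the combined model level with SARC-F or slightly below, at roughly 0.82 to 0.85. Adding the routine variables will bring no useful gain.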